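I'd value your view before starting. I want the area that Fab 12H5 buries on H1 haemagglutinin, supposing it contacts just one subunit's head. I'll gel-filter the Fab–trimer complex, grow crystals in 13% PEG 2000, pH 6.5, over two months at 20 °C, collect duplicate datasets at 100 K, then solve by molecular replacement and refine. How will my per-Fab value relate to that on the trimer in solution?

Buried area is a local quantity. It depends on which residues touch and how they pack, so the question is whether anything between the gel filtration column and the refined model would rearrange that interface.

The step that gives me pause is two months at 20 °C. That is long enough for traces of protease to clip haemagglutinin, and you could put in trimer and end up with crystals of Fab bound to an isolated head. Would that change the number? It would if the Fab bridged two subunits, since part of its footprint would be lost, or if the head changed shape once freed. But you are supposing that all contacts lie on one head, and that domain folds independently, is held by its own disulfides, and keeps essentially the same structure without the stem. The Fab's orientation is set by those same local contacts, so it has no reason to shift either. Clipping would change your molecular replacement search model, from the whole haemagglutinin to the head alone, while leaving the interface intact.

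As for the conditions, pH 6.5 is above the roughly 5 to 6 range that triggers the fusion rearrangement, and PEG is a mild precipitant. Lattice packing and cooling to 100 K can settle a few side chains at the rim differently, but that should move the area by only several percent, as a rough estimate. Calculate it for one Fab and its own head, leaving out lattice neighbours, and state whether you mean the area on haemagglutinin alone or the sum of both surfaces, which is about twice as large.

Your per-Fab value should therefore be essentially the same as that on the trimer in solution, whether the crystal contains whole trimers or just heads. A trimer carrying three Fabs buries three times that area.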